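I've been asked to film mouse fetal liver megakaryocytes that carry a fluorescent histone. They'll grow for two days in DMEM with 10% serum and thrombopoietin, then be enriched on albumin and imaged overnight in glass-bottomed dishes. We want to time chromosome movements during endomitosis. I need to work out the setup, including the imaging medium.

My default would be to carry the growth medium into the assay. That can backfire when the measured event needs cells to stop cycling, since growth signals keep them going. Proplatelet assays are an example: removing serum from mature, enriched cells can improve yield, even without hirudin in marrow cultures, probably through G1 arrest. Reports are mixed, so for that job I'd compare both media.

Does anything here need a pause? No, endomitosis is itself part of the cycle, and these cells are still maturing. Growth and assay have the same requirement, and arrest would remove the events I want.

I'll return the enriched cells to warm DMEM with 10% serum and 50 ng/mL thrombopoietin, and film at 37 °C in 5% CO₂.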